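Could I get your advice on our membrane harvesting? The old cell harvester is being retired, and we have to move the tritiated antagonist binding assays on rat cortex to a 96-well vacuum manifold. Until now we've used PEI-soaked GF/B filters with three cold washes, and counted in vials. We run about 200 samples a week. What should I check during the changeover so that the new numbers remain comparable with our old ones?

Run both systems side by side before the harvester goes, using one large, aliquoted batch of cortex membranes and one radioligand lot. The likeliest differences are counting efficiency and washing. I would use GF/B filter plates and initially keep your buffer, incubation and PEI treatment unchanged.

- Check counting first. Tritium usually counts less efficiently in plates than in vials, so compare dpm, using a quench correction for each format. Dry plates fully, about an hour at 50 °C, and fix the delay between adding scintillant and counting.

- Match wash time as well as wash number. Wells hold much less buffer, so try three, five and seven ice-cold 200 µL washes, choosing the fewest that bring nonspecific binding to a plateau. Slow washing loses bound ligand, especially if it dissociates quickly.

- Recheck protein loading. The smaller filters clog sooner, so test about 25 to 200 µg per well and stay where binding is linear and drainage takes seconds. If you reduce the assay volume, keep bound ligand below 10% of that added.

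- Measure filter binding without membranes. If it is high, try 0.3 to 0.5% PEI for 30 to 60 minutes, followed by a cold rinse.

- Run a whole plate of alternating total and nonspecific wells to reveal uneven vacuum or timing. Seal unused wells on partial plates, and blot the underside before drying.

Then compare saturation curves and a reference competitor on three separate days. Set limits beforehand from your historical scatter; Bmax within about 15 to 20% and Kd and Ki within twofold are reasonable starting points. Lower Bmax with unchanged Kd suggests counting or membrane losses, and punching filters into vials will separate the two. Vial counting is also your fallback if plate counts are too low.

Keep enough of the reference membranes to run on every plate afterward, and finish any ongoing study on one system if you can.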